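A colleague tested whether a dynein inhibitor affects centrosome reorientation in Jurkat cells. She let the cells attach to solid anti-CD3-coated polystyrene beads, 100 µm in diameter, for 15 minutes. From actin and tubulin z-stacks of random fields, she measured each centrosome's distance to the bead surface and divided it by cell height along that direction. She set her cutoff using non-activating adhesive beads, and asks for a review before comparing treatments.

Start by asking whether a bead could be inside a cell. Distance scoring becomes misleading when Jurkat cells engulf beads a few micrometers wide, because an internal bead may end up next to the centrosome with no synapse at the surface. With such beads, the experiment would belong on flat glass.

Her beads are 100 µm across, while a Jurkat cell is about 10–12 µm. The cell cannot enclose one, and simply spreads on it as on a gently curved floor. Every contact is therefore external, and a centrosome close to the bead is close to the stimulating interface. She needs neither an uptake stain nor a new assay.

The rest of her analysis is sound. Measuring to the surface suits beads of this size, the stacks preserve depth, and dividing by cell height accounts for flattening. Her control supplies a reasonable baseline for unstimulated cells.

She should apply the same cutoff to treated and untreated cells, compare the polarized fractions across independent experiments, and interpret them as centrosome reorientation toward the contact.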